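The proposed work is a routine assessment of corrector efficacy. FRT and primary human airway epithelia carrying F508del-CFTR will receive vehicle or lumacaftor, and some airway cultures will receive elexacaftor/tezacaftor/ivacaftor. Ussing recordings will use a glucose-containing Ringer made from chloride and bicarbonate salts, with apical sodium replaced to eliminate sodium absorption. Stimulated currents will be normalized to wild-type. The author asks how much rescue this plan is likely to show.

The stimulated current of corrector-rescued F508del-CFTR depends on whether the recording buffer contains phosphate, whereas wild-type current does not detectably do so. This Ringer contains none. Expect lumacaftor-rescued currents in both cell types to be roughly 2.5- to 4-fold lower than with phosphate, and expect that difference to survive normalization. An active corrector could look unimpressive.

The triple combination is affected as well. In airway epithelia its forskolin response is larger with phosphate, although the large rise in baseline current that it causes occurs either way. A high baseline is therefore no assurance that the bath is suitable.

I recommend these revisions.

1. Above all, record in Krebs-Ringer that includes 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, for every group.
2. Put the apical sodium back. In airway cultures given the triple combination, phosphate enhances current in a sodium-containing apical bath but not in a sodium-free one, probably reflecting sodium-coupled phosphate uptake. Control airway sodium absorption with 10 μM apical amiloride instead.
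3. Record the baseline, the response to stimulation and the fall after CFTRinh-172 separately.
4. To confirm the dependence locally, run corrected epithelia side by side with and without the two salts, holding potassium, chloride and pH equal. Greater CFTRinh-172-sensitive current after stimulation in the phosphate bath confirms it.
5. Express mutant current as a percentage of wild-type current measured in the same solution, and identify that solution wherever the figure appears. Neither buffer should be assumed to predict clinical response better.
6. Repeat any phosphate-free measurements that are needed for comparison, rather than adjusting them arithmetically.

The treatment groups and controls can remain as proposed. Proceed once phosphate and apical sodium are in the protocol, and base the verdict on each corrector on those recordings.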